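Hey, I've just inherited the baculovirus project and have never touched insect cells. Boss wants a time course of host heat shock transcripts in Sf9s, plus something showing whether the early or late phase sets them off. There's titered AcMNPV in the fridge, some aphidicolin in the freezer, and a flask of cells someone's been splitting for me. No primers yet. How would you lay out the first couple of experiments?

I'd run a plain time course first, then repeat the informative points with aphidicolin. It blocks viral DNA replication and therefore late expression, while leaving early genes on.

1. Get the cells happy. Grow them at 27°C without CO2 in their current medium, aiming for over 95% viability, and freeze backups. Keep the virus dark, and retiter it if it's more than about six months old.

2. Order primers now. Use published or newly designed Spodoptera frugiperda pairs for inducible hsp70, hsc70, hsp90 and a small hsp, plus viral ie1 (early) and vp39 (late). Normalize to 28S rRNA, because host mRNAs such as actin fall during infection. Test the host primers on cells given 30 to 60 minutes at 42°C and an hour's recovery.

3. Run the time course. Seed a million cells per well in six-well plates, let them attach, and infect at MOI 10 for an hour. Replace the medium and call that time zero. Harvest infected and mock wells at 0, 3, 6, 9, 12, 24 and 48 hours, expecting the late phase to begin around six. Treat the RNA with DNase, use random priming and include no-RT controls.

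4. Run the drug experiment. Compare mock and infected cells, each with DMSO or 5 µg/mL aphidicolin from time zero, harvesting at six hours and your peak. Since the drug is inherited, confirm that viral DNA stays flat by qPCR and vp39 RNA is strongly reduced. Do three independent infections for the figure.

If induction survives aphidicolin, entry or early expression is enough, and UV-inactivated virus will help separate those. If it disappears, the trigger may be DNA replication or something later, which this drug can't distinguish. Fewer templates might also simply mean too little viral RNA overall, so check ie1 levels and try a higher MOI under the drug before calling it late. The drug-only wells tell you whether aphidicolin itself stresses the cells.

Use room-temperature medium and stay away from the 37°C water bath, since that's already a heat shock for Sf9s. They also detach easily, so pipette down the wall.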